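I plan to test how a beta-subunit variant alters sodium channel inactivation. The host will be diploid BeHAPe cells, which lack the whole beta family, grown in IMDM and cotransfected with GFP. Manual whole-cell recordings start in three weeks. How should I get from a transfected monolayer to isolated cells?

**Best answer:** Most people would worry about native beta subunits masking the variant, but your host has none. Think instead about separating the cells, which changes their surroundings and applies force. Cells react quickly to both. Astrocytes of one genotype, for instance, change their calcium responses within minutes of losing serum, probably for want of lipoproteins.

In BeHAPe cells, the reported reaction to fresh medium and pipetting is blebbing, which can leave you without seals. The evidence is qualitative, and precautions help only partly.

Start conditioned medium now: grow a culture to confluence, leave it another week, filter at 0.22 µm and refrigerate. A day after transfection, lift with Versene, wash and resuspend in this medium, and pass through a 10 µm mesh with minimal pipetting. Plate sparsely in it across several dishes. Record 12–16 hours later, allowing each dish about 30 minutes in bath solution.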